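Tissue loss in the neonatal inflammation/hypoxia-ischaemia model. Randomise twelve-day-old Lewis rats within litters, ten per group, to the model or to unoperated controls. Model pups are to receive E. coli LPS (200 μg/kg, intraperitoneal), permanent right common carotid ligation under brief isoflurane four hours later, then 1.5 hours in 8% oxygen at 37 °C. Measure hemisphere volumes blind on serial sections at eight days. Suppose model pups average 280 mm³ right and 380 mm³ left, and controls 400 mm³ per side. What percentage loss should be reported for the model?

I have two possible denominators here. Against the pup's own left hemisphere, the deficit is 100/380, or about 26%. Against the control right hemisphere, it is 120/400, or 30%. The first assumes that the left side is unaffected, but it also experienced LPS and hypoxia, and it is 5% smaller than in controls. Whether that reflects injury or slower growth, using it as the baseline slightly understates the deficit. The randomised littermates give me the better estimate of what the hemisphere would have been.

I also wonder whether the operation itself contributes, since the controls have neither anaesthesia nor a neck incision. To move the result from 30% to about 26%, surgery alone would have to shrink the brain by roughly 5%, and to explain the lesion it would have to remove far more, mostly on one side. Brief isoflurane and a small incision outside the skull are unlikely to do either. They might cause transient inflammation or interrupt feeding, but the large right-sided deficit is what carotid ligation plus hypoxia predicts. A sham group would help apportion the small left-sided change, but surgery is part of the model whose total effect is being measured.

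I would report a 30% loss of right hemisphere volume relative to unoperated littermates at eight days, alongside the 5% left-sided deficit, noting that volume loss includes missed growth. If the conventional within-animal figure is wanted for comparison, I would give 26% and label it explicitly as relative to the contralateral hemisphere.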